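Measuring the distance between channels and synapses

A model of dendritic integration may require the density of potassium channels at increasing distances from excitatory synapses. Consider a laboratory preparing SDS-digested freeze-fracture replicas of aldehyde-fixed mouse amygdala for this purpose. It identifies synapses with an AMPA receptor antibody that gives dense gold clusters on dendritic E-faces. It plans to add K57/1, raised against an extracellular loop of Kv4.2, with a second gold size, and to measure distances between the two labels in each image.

A hasty analysis would conclude that the membrane around synapses contains almost no Kv4.2, and the model would inherit that error. Despite its extracellular immunogen, K57/1 labels the protoplasmic face (P-face) in this kind of tissue. The receptor marker labels the exoplasmic face (E-face). For any one patch of membrane, the two signals therefore lie on opposite halves of the fracture, and the measurement requires matched complementary replicas.

The evidence for this behavior is qualitative and limited to this antibody, so the work begins by confirming the labeled side.

1. Take P-face labeling as the working expectation, but survey both faces in a pilot. On parallel replicas, compare its face and distribution with those of an antibody against the intracellular C-terminus of Kv4.2.
2. Confirm the side in fixed sections permeabilized by sucrose cryoprotection and freeze-thawing. Score immunogold on both sides of cleanly cross-sectioned membranes. Particles are expected along the cytoplasmic side, and peroxidase product, if used, inside dendrites.
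3. Treat knockout tissue identically, ideally with an independent marker for the relevant cells. Accept the P-face signal if it is lost in the knockout and agrees with the C-terminal antibody.
4. Retain both halves of each fracture. Label one for the receptor and the other with K57/1, and locate the same dendrite in each.
5. Use pairs in which the receptor-labeled half shows the E-face. Mirror one image, align the pair by membrane contours, and transfer the synaptic outline to the matching P-face.
6. Draw bands at increasing distances from that outline. Divide the K57/1 count in each band by its P-face area, and subtract the knockout P-face density.

The resulting profile supplies relative labeling density for the model, since particles do not correspond one to one with channels. It gives no reason to alter the channel's native topology. The cause of the cytoplasmic labeling remains unknown, and any accompanying diagram should distinguish the predicted epitope from the observed gold.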